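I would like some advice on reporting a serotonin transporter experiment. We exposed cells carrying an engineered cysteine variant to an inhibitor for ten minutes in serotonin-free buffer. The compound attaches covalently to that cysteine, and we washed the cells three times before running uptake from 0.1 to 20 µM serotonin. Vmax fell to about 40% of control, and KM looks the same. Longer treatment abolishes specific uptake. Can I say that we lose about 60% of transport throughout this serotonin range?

Yes, the ordinary reading is right here. A lower Vmax with a similar KM needs more care when an inhibitor binds reversibly during uptake. In that case, serotonin can shift transporters toward an inward-facing state that the inhibitor prefers, drawing more inhibitor onto them as substrate rises.

Your compound is covalently attached, and the excess was gone before serotonin arrived. The number of modified transporters was therefore fixed before the assay began, and there is no binding equilibrium for serotonin to shift. Since complete treatment abolishes uptake, the remaining activity comes from unmodified transporters, which should have their usual KM.

Subtract nonspecific uptake and fit both curves to v = Vmax[S]/(KM + [S]), using rates from the linear period. Calculate the inactivated fraction as 1 − Vmax(treated)/Vmax(control), with a confidence interval from independent experiments. That fraction applies across your serotonin range, and you do not need extra inhibition curves at different substrate levels.

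Describe the result as irreversible inactivation, and give the reagent concentration, exposure time and buffer, since these determine how much transporter reacts.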